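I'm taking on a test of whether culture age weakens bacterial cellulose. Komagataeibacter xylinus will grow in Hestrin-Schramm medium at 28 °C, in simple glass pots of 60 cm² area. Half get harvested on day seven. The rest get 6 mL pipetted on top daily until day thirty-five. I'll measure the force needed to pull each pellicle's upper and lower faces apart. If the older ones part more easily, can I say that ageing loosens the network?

The groups differ in more than age, because only one has liquid added over an untethered layer. Material laid down at a surface is continuous only if the earlier deposit stays there to receive it. If that deposit is immersed, a second begins on its own, and the two were never joined.

My 6 mL amounts to 1 mm a day, enough to submerge an increasingly heavy pellicle. The young samples would be single sheets and the old ones stacks, which would part under almost no load. I'd be reporting the decay of bonds that had never existed.

To compare intact pellicles, I must anchor them from the start, in both groups. Each pot gets woven stainless steel mesh, held rigid and level, with inoculated medium filled just to it. I'll use an aperture near 1 mm so that cellulose grows in and still comes away with little loss. Mesh of 0.2 mm would leave it unattached, and 2 mm would retain more of my sample. During feeding I'll watch for liquid gaps, checking attachment first and cutting the feed if pooling persists. Only cultures that grew as one anchored piece will go into the pull test, and even then I can't attribute a difference to age alone, since daily feeding may itself leave a looser network between bonded layers.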